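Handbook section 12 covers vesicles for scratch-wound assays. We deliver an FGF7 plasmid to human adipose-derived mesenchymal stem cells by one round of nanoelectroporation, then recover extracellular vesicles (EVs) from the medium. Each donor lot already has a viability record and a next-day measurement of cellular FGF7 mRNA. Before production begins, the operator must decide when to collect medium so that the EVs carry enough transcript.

1. Save medium from the moment of poration. EV mRNA can reach its maximum as early as cellular mRNA, at about 8 hours, so waiting overnight to start loses well-loaded EVs.

2. Harvest and refeed every 4 hours until hour 32. Include untreated and buffer-porated cells, since poration alone raises particle release.

3. Purify each harvest by size exclusion and measure particles (N) and transcript copies (M) against synthetic mRNA standards. Both are needed because release peaks later, near 12 hours, and cargo can fall sharply while secretion and cellular expression remain strong.

4. Use DNase and controls lacking reverse transcriptase. These distinguish a real early peak from leftover plasmid.

5. Calculate ΣM and ΣM/ΣN for every stopping time. End collection when additional medium brings many particles but few copies, because it then dilutes the product. Try 0–16 hours first, or stop at 8–12 hours to favor loading.

6. Verify full-length mRNA in the pool and protein production in recipient cells. Repeat the series when cells, cargo or pulses change, because the evidence behind these timings is narrow.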